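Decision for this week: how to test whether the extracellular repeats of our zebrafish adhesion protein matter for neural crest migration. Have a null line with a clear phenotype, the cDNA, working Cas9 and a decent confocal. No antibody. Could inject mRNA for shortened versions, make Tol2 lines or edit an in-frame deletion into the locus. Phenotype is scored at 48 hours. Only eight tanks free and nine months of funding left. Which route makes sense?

I'd edit the in-frame deletion into the locus, starting now. It tests the repeats at native levels in the right cells, and two generations take about six to seven months, which is tight but feasible.

- Use two Cas9 guides, ideally in introns flanking repeat exons whose removal preserves the frame. Aim to remove the whole repeat region, checking its ends against a predicted structure, since a leftover piece of a repeat can misfold and make dispensable repeats look essential. Confirm the deletion by PCR in injected embryos before raising them.
- Give about four tanks to founders and reserve the rest for F1s. At three months, screen founders by PCR of their offspring.
- Cross transmitting founders to null carriers for an early answer from deletion/null embryos, scoring blind and genotyping afterwards. Confirm in F1 crosses and sequence the transcript.

Meanwhile, inject null embryos with full-length and shortened mRNAs, including one matching your planned deletion, trying 50 to 200 pg. Tag them identically, away from the signal peptide and any C-terminal binding motif. Without an antibody, this is your check that the shortened protein reaches the surface. The mRNA may fade before 48 hours, so failed rescue only means something if full-length works.

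If the exon structure prevents a clean deletion, use Tol2 with a sox10 promoter in the null background, provided the protein acts within the crest. You'd need several lines per construct, so I wouldn't attempt both with eight tanks.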